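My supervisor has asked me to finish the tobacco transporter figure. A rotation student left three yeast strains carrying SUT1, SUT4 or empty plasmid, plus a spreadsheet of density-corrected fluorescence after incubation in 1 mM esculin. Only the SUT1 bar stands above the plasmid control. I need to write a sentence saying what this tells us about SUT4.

I cannot write that sentence yet. Would a working SUT4 have looked any different? Its clade generally has low affinity, and the fraction of maximum rate is S/(Km + S). Supposing a Km of 8 mM, a substrate concentration of 1 mM gives just one ninth. That could be lost entirely in background, and SUT1's success tells me nothing about it.

Going to 8 mM would bring the same protein to half speed. I will try that at pH 5 for an hour at 30 °C, wash twice and compare fluorescence per OD600. I am borrowing from a small amount of potato work that others have reproduced unevenly, so I should also run 1, 2 and 4 mM. Every level needs a plasmid control and a look for crystals.

If SUT4 pulls clear repeatedly, I will see whether 20 mM sucrose cuts uptake more than glucose or sorbitol does. If it never pulls clear, I will write "no esculin uptake detected" and arrange a radiolabelled sucrose assay.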